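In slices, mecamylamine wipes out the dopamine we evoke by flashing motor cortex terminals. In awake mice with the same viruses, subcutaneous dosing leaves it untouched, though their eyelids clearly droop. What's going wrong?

Possibly just the delivery route. Slices isolate the local nicotinic mechanism and bathe it in drug, while awake mice may get a weaker block and have other routes to dopamine. In order, I'd consider these:

- Striatal block may be incomplete, since drooping eyelids only demonstrate ganglionic block. Even 10 mg/kg systemically can spare dopamine evoked from prefrontal terminals that local infusion would reduce. Motor terminals may behave similarly, so I wouldn't chase the dose.
- Stimulation may recruit midbrain dopamine neurons through collaterals or evoked movement. Retest with single, near-threshold pulses, though these may resist systemic dosing too.
- The light may cause a visual response or recording artifact. Check an opsin-free mouse, and shield the implant or correct the filtering if it responds.

The weaker pulses and light control take one session, but the real test is mecamylamine or DHβE against vehicle, infused beside the fiber or through an optofluid cannula. A partial drop supports a local nicotinic contribution. What survives may reflect another route or incomplete block.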